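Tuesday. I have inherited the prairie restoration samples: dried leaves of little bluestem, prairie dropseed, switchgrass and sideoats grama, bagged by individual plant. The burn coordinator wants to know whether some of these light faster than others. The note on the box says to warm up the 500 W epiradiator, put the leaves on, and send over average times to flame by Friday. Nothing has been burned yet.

I need there to be a wait before I can time one. Dropseed is almost threadlike, and any of these could flare the moment it meets the disc. Four averages near zero would tell me only that the heating was too fierce, and repeating the runs would not cure that.

So my first job is a stand that holds 2-mm mesh about 1 cm clear of the disc. I'll look for 370–400 °C with a thermocouple on the unloaded mesh and keep vertical airflow at 0.1 m/s. With 0.2 g of 2-cm clippings, that ought to buy me something like 1–4 s, enough for filming at 25 frames per second.

I can't assume such lightly tested settings suit our unit. I'll burn spare dropseed and the thickest switchgrass first. If the dropseed lights while I'm still withdrawing the forceps, the mesh goes higher. If the switchgrass merely smoulders, it goes lower. After that, nothing moves, and I count frames to first flame.

My report must also say that leaf ignition times won't establish how whole clumps burn.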